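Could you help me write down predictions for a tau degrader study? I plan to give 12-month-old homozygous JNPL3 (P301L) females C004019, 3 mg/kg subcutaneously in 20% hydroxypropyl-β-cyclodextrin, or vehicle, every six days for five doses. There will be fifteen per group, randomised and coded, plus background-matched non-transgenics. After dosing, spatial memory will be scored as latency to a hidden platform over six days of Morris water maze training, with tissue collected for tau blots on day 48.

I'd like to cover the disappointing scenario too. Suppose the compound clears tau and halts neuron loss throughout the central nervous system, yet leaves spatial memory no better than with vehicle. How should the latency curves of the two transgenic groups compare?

Let's follow one vehicle mouse into the pool. She is now about thirteen months old, and as a homozygous JNPL3 female she has been accumulating tau in her spinal cord and brainstem for months. This line loses motor neurons and develops progressive hindlimb weakness, usually starting well before her age. We lower her in, and she kicks weakly, turns poorly and struggles onto the platform. She waits wet between trials, cooling quickly if she has lost weight, then starts again tired. She may know exactly where to go and still arrive late.

Now we follow her treated cage mate. We have stipulated that her memory is no better, but protection throughout the central nervous system includes her spinal cord. She won't regain lost neurons, but she has been spared a month or more of further loss, and her surviving neurons may work better with less tau. Is that enough to matter? Latency is approximately path length divided by speed, so an illustrative six-metre route takes 30 seconds at 20 cm/s and 40 seconds at 15 cm/s. That gap is as large as a respectable memory effect, and plausible in a line that can deteriorate over weeks.

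We should also ask whether she can do the task at all. If both groups are already badly impaired before dosing, both could sit at the trial cutoff. Removing the weakest vehicle mice would also shrink the gap, so we need baseline motor scores and a check that they can swim safely.

Among mice able to swim, we should predict that the treated latency curve lies below the vehicle curve despite equal memory, probably from the first day, while remaining above the non-transgenics. Our disappointing scenario would therefore look like success. To recognise it, we record swim speed, visible-platform performance, path efficiency and probe-trial quadrant preference. We expect faster swimming and shorter visible-platform latencies with treatment, but no more accurate searching.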